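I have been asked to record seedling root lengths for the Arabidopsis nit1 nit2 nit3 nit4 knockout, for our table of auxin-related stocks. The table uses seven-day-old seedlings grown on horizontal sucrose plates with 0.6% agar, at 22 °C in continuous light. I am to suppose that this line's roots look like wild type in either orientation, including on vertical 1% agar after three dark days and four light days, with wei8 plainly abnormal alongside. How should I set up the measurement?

My first thought is that flat plates can flatter an auxin biosynthesis mutant. Under light alone, wei8-1 makes roots of nearly normal length on them. Moving it from darkness to light makes its roots shorter than wild type, and doing that on upright, firmer plates brings out severe gravitropism defects and meristem degeneration. For an uncharacterized line with a possible weak defect, I would start with the upright plates.

However, my brief already covers those conditions. This knockout looks like wild type there, with wei8 showing that the assay works. Flat plates are therefore hiding nothing that the upright ones would reveal, and changing the setup would only make my entry harder to compare with the rest of the table.

Here is what I will do.

1. I will prepare 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 6 g/L agar at pH 6.0, and pour all the plates from one batch.
2. I will surface-sterilize knockout and wild-type seeds and sow about 25 of each per plate, on several plates, leaving space between seeds.
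3. I will stratify them for three days at 4 °C.
4. I will grow them flat for seven days at 22 °C in continuous light, like the other stocks.
5. I will ease the seedlings out without breaking the tips, lay them on fresh agar and photograph them beside a ruler.
6. I will trace each root from base to tip and report the mean, spread and number of seedlings for both genotypes.

The entry will describe root length under the stated conditions. It will make no claim that auxin production is untouched, since a deficit milder than that of wei8 can escape either setup. The usual horizontal plates are right for this job, and I will use them.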